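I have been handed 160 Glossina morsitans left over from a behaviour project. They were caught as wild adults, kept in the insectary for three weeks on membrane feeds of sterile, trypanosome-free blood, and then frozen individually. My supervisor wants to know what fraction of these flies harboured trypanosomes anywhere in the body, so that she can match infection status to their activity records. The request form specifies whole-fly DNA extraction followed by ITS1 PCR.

My first thought is whether a positive could just be an old meal. That happens in flies killed at the trap, because ingested trypanosome DNA reportedly lingers for up to eight days in the abdomen and only a day in the head. For such a catch I would extract only the head and proboscis, which still picks up Sodalis, T. vivax, T. congolense and a surprising amount of T. brucei.

These flies, though, had nothing but clean blood for 21 days. Their last chance to swallow parasites lies well outside the abdominal window. The eight-day figure is preliminary, but I have nearly two weeks to spare and am using the same type of assay. Trypanosome DNA in these abdomens points to an infection that persisted.

Taking only heads would lose infections confined to the midgut, which she wants counted. I will therefore extract whole flies as requested, include extraction blanks, run ITS1, check negatives with a tsetse PCR and sequence a few positives. I will report infection anywhere in the fly, without claiming that it was transmissible.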